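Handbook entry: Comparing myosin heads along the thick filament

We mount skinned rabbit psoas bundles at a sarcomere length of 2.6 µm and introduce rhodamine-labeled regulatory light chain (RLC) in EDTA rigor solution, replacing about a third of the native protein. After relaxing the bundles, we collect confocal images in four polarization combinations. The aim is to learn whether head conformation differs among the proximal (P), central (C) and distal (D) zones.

1. Expect the P-zone to be brightest. Exchange in rigor favors sites outside overlap, probably because they are easier to reach. This appears to outweigh any loosening of RLC on strained heads.

2. Subtract thin-filament length from half the sarcomere length during exchange. Here overlap starts 1.3 − 1.1 = 0.2 µm from the M-line, which exposes much of the P-zone.

3. Measure the point spread function (PSF) with beads, because blur can merge both P-zones into one peak.

4. Fit total intensity with three PSF-convolved zonal densities, ρ, starting with 10% nonspecific binding. Compare with uniform labeling, since blur alone dims the tips.

5. Calculate P2 = (3⟨cos²θ⟩ − 1)/2 from the four channels, where θ is the probe's angle to the filament axis. Use this for conformation, because brightness mostly reports uptake.

6. Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution, since bright zones influence their neighbors. Repeat with uniform ρ to confirm that little changes.

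The labeling pattern varies between laboratories, so measure it in each preparation.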